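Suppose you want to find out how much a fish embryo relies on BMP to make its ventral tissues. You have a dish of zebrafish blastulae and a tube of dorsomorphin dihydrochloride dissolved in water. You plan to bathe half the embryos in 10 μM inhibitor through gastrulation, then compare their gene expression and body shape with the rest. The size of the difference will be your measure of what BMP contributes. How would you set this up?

Your most important move comes before the drug: take off the chorions. It feels safer to leave them, since young embryos are delicate and we assume small molecules slip through. Yet embryos treated inside them are reported to dorsalize far less. You would see a small difference and give BMP too little credit.

So, about three hours after fertilization, put both halves of the clutch in pronase at 0.5 mg/mL. When the first chorions crumple on swirling, wash three times in E3. Keep the embryos under liquid, on agarose, and add your inhibitor at late blastula, with water for the controls. Expect moderate dorsalization, with elongated bodies at early somites and defective tails a day in. Some ventral fates will remain.

How sure are we? This comes from one laboratory, without numbers, and the idea that the chorion keeps the drug out is untested. It does not establish anything about the free base in DMSO. You can check your own formulation by giving drug or vehicle to intact and naked siblings.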